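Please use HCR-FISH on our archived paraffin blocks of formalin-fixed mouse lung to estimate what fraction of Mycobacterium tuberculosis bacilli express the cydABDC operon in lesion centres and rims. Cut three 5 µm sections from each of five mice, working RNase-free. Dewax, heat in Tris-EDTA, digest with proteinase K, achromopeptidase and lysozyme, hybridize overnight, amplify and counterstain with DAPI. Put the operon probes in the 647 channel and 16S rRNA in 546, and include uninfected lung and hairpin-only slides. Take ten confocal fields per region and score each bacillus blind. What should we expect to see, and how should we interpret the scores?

I expect 16S to outline many bacilli, probably more faintly in lesion centres, while the operon gives at most a dot or two in a minority. Bacterial messages are scarce and short-lived, and archived tissue will have lost some. Autofluorescence and stray amplification could mimic dots, but the hairpin-only and uninfected slides cover much of that, and blind scoring handles my own expectations.

What those slides cannot tell me is whether a dot is RNA. In an animal cell, transcripts usually far outnumber their gene and lie outside the nucleus. In a bacillus, the chromosome shares the same tiny space, and its single copy of the operon may rival the message in abundance. RNA hybridization depends on that DNA staying double-stranded, yet I would be heating it in Tris-EDTA and digesting away its proteins. If it opens, the probes can bind and make a silent cell look positive. I am unsure how often that would happen, but both controls would stay clean, since one lacks bacteria and the other lacks probes.

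Negatives are uncertain too. A partly permeabilized or degraded cell can still show abundant 16S while its few messages go undetected, though laboratories report mixed results on how much permeabilization limits mRNA detection. If access or preservation differs in the centres, I could see a regional difference with no change in expression, and more fields would only make that error more precise.

Before committing all five mice, I will run adjacent sections from one block, treating one with DNase-free RNase after the digestions and comparing operon dots per lesion area, since its 16S will vanish too. If dots persist, I will add DNase to the protocol and proceed only once the signal is RNase-sensitive. I will also put sigA probes in a spare channel as a rough gauge of message detection in each region. The scores will then mean the fraction of 16S-positive bacilli with detectable transcript, and a centre-to-rim difference will suggest regulation only if sigA does not shift with it.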